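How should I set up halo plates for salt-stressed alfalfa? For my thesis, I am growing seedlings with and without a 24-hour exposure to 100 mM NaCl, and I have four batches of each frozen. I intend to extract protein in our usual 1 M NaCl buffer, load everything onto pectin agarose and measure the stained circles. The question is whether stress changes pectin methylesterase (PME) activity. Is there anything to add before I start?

A halo forms as extracted enzyme spreads through the gel and de-esterifies pectin under the gel's own ionic conditions. Whatever surrounded it in the seedling is gone. Salt seems to boost PME already present, so your two groups could give indistinguishable circles even if their enzymes behaved differently in the plant.

Swap your extraction salt for 500 mM KCl, or you will be exposing your controls to NaCl too. Then, most importantly, pour gels with and without an extra 100 mM NaCl and put every extract on both. Use 5 µg protein in matched volumes, include boiled extract on each gel, and stain after overnight incubation at 37°C. Comparing one extract across gels tests activation, while comparing groups on plain gel tests extractable activity.

Save tissue to check the walls. Boil 2–3 mg of alcohol-insoluble residue in 250 µL water for an hour, twice, and pool the supernatants. Spot 5 µg sugar on nitrocellulose and probe with 2F4, including a control de-esterified with Na₂CO₃ at pH 11. Stronger labeling after stress suggests de-esterification in the plant. The evidence for this mechanism is narrow, so alfalfa needs that check.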